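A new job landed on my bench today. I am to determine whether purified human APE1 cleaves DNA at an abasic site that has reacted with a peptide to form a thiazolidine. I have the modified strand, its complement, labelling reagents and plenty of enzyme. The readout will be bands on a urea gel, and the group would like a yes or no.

My instinct is to pour in enzyme, but with the usual 10 mM MgCl2 and pH 7.5, even a micromolar dose would leave most adduct intact. The decisive change is lowering magnesium, so I'll also run 0.1 mM MgCl2 at pH 6.8. There, going much above 20 nM should gain me little, whereas waiting 40 minutes or longer will help. I can't answer no until both buffers have had ample enzyme and time. To answer yes, I need adduct loss beyond my controls and a 3′-labelled fragment still slowed by its peptide.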